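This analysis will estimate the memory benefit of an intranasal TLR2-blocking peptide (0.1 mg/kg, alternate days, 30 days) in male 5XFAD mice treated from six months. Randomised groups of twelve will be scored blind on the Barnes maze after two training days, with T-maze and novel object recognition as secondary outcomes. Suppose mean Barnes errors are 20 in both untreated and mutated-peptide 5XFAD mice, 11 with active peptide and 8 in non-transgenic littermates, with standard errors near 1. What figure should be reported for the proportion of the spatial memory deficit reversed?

Your error score counts visits to wrong holes, so it reflects both knowing where the escape is and how much the mouse explores. The thing to consider is whether movement alone could produce this pattern. A sluggish mouse might make few errors because it barely searches, while a hyperactive one might make many.

For that to explain your result, the active peptide would have to cut hole visits by nearly half without improving the search. That would be a conspicuous behavioural change, with more immobility, longer latencies and more unfinished trials. It is unlikely here. Errors depend much less on walking speed than latency does, and marked motor impairment in 5XFAD mice generally develops later than the seven months at which you are testing. Your transgenic controls also make more errors than their littermates, which is the opposite of what reluctance to move would give. Speed and trial completion from the same recordings will let you confirm this, and agreement in the secondary tasks would add support.

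Repeated intranasal handling, or a nonspecific effect of the peptide, could also alter performance. However, the mutated-peptide group received the same handling and scores exactly as the untreated mice do. If the active sequence did nothing, you would expect about 20 errors in that group too. The observed nine-error improvement is roughly six standard errors of the difference.

The deficit is 20 − 8 = 12 errors, and treatment removes 20 − 11 = 9, so report that about 75% of the Barnes maze deficit was reversed. Propagating your standard errors gives roughly ±11 percentage points, or an approximate 95% interval of 55–95%. The 45% fall in raw errors is a different quantity, because it ignores the errors that healthy mice make.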